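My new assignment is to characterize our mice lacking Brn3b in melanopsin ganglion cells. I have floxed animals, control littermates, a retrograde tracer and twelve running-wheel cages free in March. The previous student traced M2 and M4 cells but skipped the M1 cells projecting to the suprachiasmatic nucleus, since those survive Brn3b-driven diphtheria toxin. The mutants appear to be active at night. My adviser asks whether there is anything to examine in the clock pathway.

I cannot infer independence from survival. Weak activity at the locus might supply too little toxin to kill a cell and still enough Brn3b to shape it. That explanation is an inference, so I need to look at expression myself.

First I will inject tracer into the suprachiasmatic nucleus of controls and run fluorescent in situ hybridization on their retinas. For each labeled cell I will record mean intensity minus background, with knockout retina as my specificity check. If a sensitive assay shows nothing, I have no reason to predict a direct effect.

Next I will rank the subtypes. Brn3b, soma size and arbor size all decrease from M4 through M2 to M1. If my cells express it, deletion should give them smaller somas and smaller, simpler arbors than normal M1 cells have. The bottom of the normal ranking can still move down. I expect recognizable subtypes with largely intact stratification, and I will not assume that their electrophysiology changes.

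I will log retinal position and compare matching regions, checking whether ventral cells express more and change more. Stratification and markers will confirm identity before I dismiss an unusually small cell as mislabeled. Cell counts will separate remodeling from loss.

Nighttime activity does not settle the behavioral question, because poor entrainment is still entrainment. I will record three weeks of running under a 12:12 cycle at 100 lux and analyze the final eight days. I expect a lower chi-square periodogram peak, earlier and more scattered onsets, and a larger ratio of light-phase counts to total counts. Period and overall activity should stay about the same.

The evidence behind these expectations is modest, so March will be a pilot for estimating effect sizes. Our deletion also reaches every melanopsin subtype. To blame gene loss in these particular cells, I would need a deletion restricted by projection.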